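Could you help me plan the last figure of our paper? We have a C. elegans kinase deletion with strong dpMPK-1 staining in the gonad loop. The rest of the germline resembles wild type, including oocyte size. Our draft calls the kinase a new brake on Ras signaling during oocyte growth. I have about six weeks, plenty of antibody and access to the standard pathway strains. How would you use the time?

Most people would stain more gonads, but a better measurement of the loop cannot establish a brake. Mutants lacking rskn-1 share your pattern while behaving genetically like reduced signaling. Score early pachytene separately, since precocious activation there is what's linked to Ras-driven small oocytes. Spend most of your time crossing into activated let-60 and weak mpk-1, comparing singles and doubles at 20 and 25 °C. Losing a brake should worsen the former's small oocytes and relieve the latter's large ones. If you see the reverse, as with rskn-1, reverse your claim.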